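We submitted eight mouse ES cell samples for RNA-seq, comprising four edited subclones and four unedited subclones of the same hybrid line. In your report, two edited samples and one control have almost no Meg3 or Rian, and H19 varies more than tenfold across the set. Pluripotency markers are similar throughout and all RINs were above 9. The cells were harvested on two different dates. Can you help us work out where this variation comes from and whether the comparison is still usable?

The likeliest source is clonal variation in imprinting acquired in culture, and the comparison is probably usable with care. Meg3 and Rian are maternally expressed from the Dlk1-Dio3 cluster, which is often silenced in mouse ES cells by methylation of the maternal allele. H19 is similarly unstable, and neither change need affect pluripotency markers. Since a control is affected too, two of four versus one of four is no evidence of an editing effect, and your RINs argue against degradation.

The next candidate is a difference between harvests. Density, medium, feeder carryover or slight differentiation can all shift H19 considerably, though they explain near-absent Meg3 less well. A chromosome change, such as loss of maternal chromosome 12, is less likely.

The existing data should largely separate these. Start by labelling a PCA by genotype, harvest date and Meg3 status, then check Mirg, endoderm markers such as Gata6 and Sox17, and fibroblast markers such as Col1a1. Because the line is hybrid, strain SNPs can show whether H19 has become biallelic and whether a whole chromosome is imbalanced. Bisulphite sequencing of the IG-DMR, Meg3 promoter and H19 control region would confirm an imprinting change. Please send us each sample's harvest date, passage and culture conditions, plus the parental strains and cross direction.

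If both groups were represented on both dates, we would keep all eight samples, include date in the model, and check whether the main hits survive adding Meg3 status. Changes in imprinted genes should not be attributed to the edit without independent confirmation. If all edited samples were harvested on one date and all controls on the other, no correction can separate date from genotype, and you would need to regrow and harvest them together.

For any repeat, or before making mice, screen early-passage subclones by qPCR for Meg3 and H19. Replace silenced clones, as established silencing seldom reverses and reduces developmental potential.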